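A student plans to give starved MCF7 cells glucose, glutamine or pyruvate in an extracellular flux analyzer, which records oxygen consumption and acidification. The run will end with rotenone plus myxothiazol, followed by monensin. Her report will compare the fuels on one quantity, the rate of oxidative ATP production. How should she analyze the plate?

**1. When does this drug sequence give a misleading number?**

It can mislead when post-drug acidification is converted to glycolytic capacity. MCF7 cells without sugar can show about a sixth of the glucose value, so that capacity is reported with and without the sugar-free signal.

**2. Does that signal enter her comparison?**

No. Oxidative ATP production is calculated from oxygen consumption, which the leftover acid reading does not alter.

**3. What should she calculate?**

She should subtract the oxygen consumption remaining after respiratory inhibition, apply the standard ATP conversion, and compare the fuels directly.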